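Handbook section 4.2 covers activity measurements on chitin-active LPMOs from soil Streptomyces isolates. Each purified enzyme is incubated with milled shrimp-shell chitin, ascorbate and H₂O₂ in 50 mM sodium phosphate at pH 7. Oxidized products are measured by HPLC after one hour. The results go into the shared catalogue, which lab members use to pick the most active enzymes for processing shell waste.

The usual practice is to treat the one-hour yield as activity, but that merges speed, survival and buffer effects. Phosphate can slow copper reduction about tenfold in some LPMOs and hasten their inactivation. Evidence is sparse and some enzymes barely respond, so test each and apply no blanket correction.

1. Prepare phosphate, MOPS and Bis-Tris reactions at matched pH and temperature, with MOPS as the reference.
2. Collect rapidly quenched time courses with 100 µM ascorbate and 50–100 µM H₂O₂, diluting enzyme until the initial slope is resolved. Catalogue initial rate and total turnover separately for each buffer, because yield can fall while rate holds.
3. Add fresh enzyme if a curve flattens with peroxide remaining. Renewed consumption indicates inactivation.
4. Vary ascorbate (25–800 µM) and chitin separately. One reduction supports roughly twenty cleavages, so slow reduction matters only when re-reduction becomes limiting. A buffer gap that widens as either falls suggests this.
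5. Measure reduction by anaerobic stopped-flow fluorescence if available, since similar turnover rates can conceal inhibited reduction.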